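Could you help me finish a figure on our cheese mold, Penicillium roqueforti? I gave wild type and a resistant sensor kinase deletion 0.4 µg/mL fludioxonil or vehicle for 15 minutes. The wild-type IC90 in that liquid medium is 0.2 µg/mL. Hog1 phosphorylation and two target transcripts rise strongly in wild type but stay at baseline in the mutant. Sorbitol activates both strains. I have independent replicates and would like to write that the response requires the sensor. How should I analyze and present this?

Your reading is sound, and you can use the data you have. These comparisons become misleading when the drug is given far above the level that inhibits growth, because it may then activate the pathway partly without the sensor. Your dose is only twice the concentration giving 90% inhibition in the same medium, and it clearly activates wild type, so go ahead with the standard analysis.

Start by dividing phosphorylated Hog1 by total Hog1 in each sample, and normalize the transcripts to stable reference genes. Plot every replicate relative to vehicle-treated wild type so that any difference in resting levels is visible.

Next, calculate each strain's induction over its own vehicle control. Test whether those inductions differ, using the strain-by-treatment interaction in a two-way analysis of variance on log values.

Put the sorbitol samples alongside, since they show that the mutant's pathway remains functional. Then write that activation by 0.4 µg/mL fludioxonil requires the sensor, giving the IC90, medium, culture age and exposure time in the legend.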